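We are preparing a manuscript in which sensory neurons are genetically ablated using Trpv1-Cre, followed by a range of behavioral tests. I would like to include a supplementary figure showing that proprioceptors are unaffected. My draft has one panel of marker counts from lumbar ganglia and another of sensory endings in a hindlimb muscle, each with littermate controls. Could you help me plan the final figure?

Organize it by muscle target, because proprioceptors for different muscles develop with different gene expression. Your driver captures some that innervate the back, through Trpv1 expression before birth. Both existing panels could look normal even if those neurons were gone.

Add three littermate comparisons: parvalbumin neurons per mid-thoracic ganglion, absolute numbers of innervated spindles and tendon organs in erector spinae, and VGLUT1 boutons on ChAT-positive neurons of the median motor column. Place each beside its limb counterpart. Claim general sparing only if the back measures also hold up. Otherwise, restrict the claim to limb proprioceptors.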